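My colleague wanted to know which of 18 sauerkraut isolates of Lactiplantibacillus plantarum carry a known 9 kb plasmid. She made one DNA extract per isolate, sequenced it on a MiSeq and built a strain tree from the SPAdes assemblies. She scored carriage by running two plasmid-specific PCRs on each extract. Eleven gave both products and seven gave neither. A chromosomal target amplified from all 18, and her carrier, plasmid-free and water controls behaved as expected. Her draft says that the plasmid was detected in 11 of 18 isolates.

Her statement can stand. Negatives need another look when they come from searching an assembly, because SPAdes can drop an entire plasmid from both contigs and graph even though the reads contain it. Here the assemblies supplied only the tree. Carriage was scored by controlled PCR on the DNA itself, so nothing the assembler discarded could have produced those seven negatives. The two targets agree, and the chromosomal product shows that every extract could be amplified. She should mark the eleven carriers on the tree and submit the count as written.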